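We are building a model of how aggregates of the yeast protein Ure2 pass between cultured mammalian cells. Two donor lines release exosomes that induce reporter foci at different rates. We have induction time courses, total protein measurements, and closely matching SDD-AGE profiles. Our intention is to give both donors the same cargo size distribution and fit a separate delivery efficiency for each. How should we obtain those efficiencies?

A quick fit would assign any unseen cargo difference to delivery. In a simple model, induction rate equals particle number times delivery efficiency times cargo activity per particle. Induction constrains only the product, so the assumption of equivalent cargo needs its own test.

Consider how a lane forms. Exosomes contain some mixture of monomers, oligomers, and polymers. SDS dismantles the sensitive assemblies, and agarose poorly separates the small survivors. Different mixtures can thus produce the same profile. To tell them apart, subunits must be joined before detergent arrives and then separated on a finer gel.

Accordingly, equalize Ure2 among intact exosomes in PBS, excluding amine buffers. Verify loading and a vesicle marker in untreated aliquots. Combine 10 µL with 5 µL of fresh 0.015% glutaraldehyde, so that 0.015% × 5/15 = 0.005%. Allow 15 minutes at 37°C, then add 1 µL of 1 M Tris-HCl, pH 8. Denature with SDS sample buffer, run a 4–12% Bis-Tris gel, wet-transfer all of it to PVDF, and immunoblot.

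Linked subunits migrate together, so n ≈ apparent band mass / apparent monomer mass. For monomer, discrete oligomers, and larger material, calculate fraction = region signal / lane signal, repeating with independent preparations.

Because linking reports proximity, crowded soluble molecules may also join. Exosomes from cells with only soluble Ure2 are therefore indispensable, as they can smear when their lysate does not. Titrate glutaraldehyde to reveal oligomers while keeping that lysate monomeric. Check whether bands survive sonication before linking, and cross-link donor lysates (10 µg of total protein) for comparison only.

If the fractions differ reproducibly, abandon the shared distribution. Do not insert them as exact sizes, since linking is incomplete, partners add mass, and polymers remain unresolved. Nor is it established that smaller assemblies seed better. Count particles, and report delivery and cargo activity as one combined term unless you can measure delivery separately.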